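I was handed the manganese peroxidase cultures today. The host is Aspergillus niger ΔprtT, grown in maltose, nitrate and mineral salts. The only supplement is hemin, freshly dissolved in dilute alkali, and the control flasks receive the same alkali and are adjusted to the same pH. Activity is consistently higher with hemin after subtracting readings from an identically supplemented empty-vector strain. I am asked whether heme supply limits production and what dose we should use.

The supplement here is hemin itself, with no protein attached. I would hesitate if the gain had come from hemoglobin. Its benefit can be reproduced by 5 g/L soy protein or 7.5 g/L skim milk even in a ΔprtT host, and a lone albumin control recovers so little that heme can wrongly get the credit. But nobody added protein to these flasks. Solvent and pH are matched, and the empty-vector cultures account for any signal from hemin itself. I can take the ordinary reading that heme supply limits active enzyme here, and run an ordinary dose response.

First, I will choose a twofold series of doses around the current one, plus zero, with three independent flasks each. I will make the stock fresh and keep solvent volume, starting pH and inoculum equal.

Second, I will hold temperature and shaking at their present settings, since either can move the titre considerably. Tuning around 25 °C, initial pH 4.5 and 200 rpm can come afterwards.

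Third, I will sample daily for four days so that an early peak does not escape me. I will measure initial rates and subtract the empty-vector background at every hemin dose. Dry weight at harvest will show whether the higher doses hurt growth.

Fourth, I will plot corrected activity against dose for each day, choose the lowest dose on the plateau at the best harvest time, and repeat that condition from a new spore batch. If the curve is still climbing, I will extend the series.

Hemin helps in some laboratories and does nothing in others, so anyone taking this dose to another strain or medium should recheck it. For our cultures, I will recommend hemin and list heme supply as a reasonable engineering target.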